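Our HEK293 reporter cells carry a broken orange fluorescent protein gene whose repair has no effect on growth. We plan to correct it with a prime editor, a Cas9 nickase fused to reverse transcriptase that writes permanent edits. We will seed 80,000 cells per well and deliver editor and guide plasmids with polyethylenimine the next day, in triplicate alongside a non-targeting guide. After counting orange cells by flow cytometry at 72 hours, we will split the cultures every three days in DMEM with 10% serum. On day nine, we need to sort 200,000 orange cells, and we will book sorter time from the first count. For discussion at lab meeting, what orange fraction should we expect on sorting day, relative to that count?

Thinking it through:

A permanent, harmless edit passes to both daughters, so my first thought is that the orange fraction should hold. But that requires orange cells to multiply as fast as their neighbours. Do they? The repair is neutral, yet the cells that acquired it are mostly those that took up the most polyethylenimine and plasmid. They bear the membrane damage, the foreign DNA and the burden of making a very large editor. The colourless population includes cells that largely escaped all this.

How much could that matter? Six days separate counting from sorting, or about six doublings. Suppose 20% are orange at first, and they lose just one doubling through delay or death. They expand 32-fold while the others expand 64-fold, giving 640 orange cells for every 5,120 others, or 11%. Splitting preserves that imbalance and keeps the faster cells growing.

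Could late editing compensate? Some editor remains at 72 hours, and recently repaired cells need time to become fluorescent, so new positives will appear. However, division dilutes the plasmids, and the cells retaining most are those dividing least. I expect that gain to fade within a few days, while any lost growth is never recovered. It could win if transfection is very gentle, which limits my certainty.

Might the colour itself fade? The repaired gene keeps making protein, and substantial silencing of an established reporter within six days seems unlikely. Nor should cell supply be limiting, since even 20,000 orange cells expanding 32-fold give 640,000, provided they are not discarded at passage.

My forecast is a lower fraction on day nine, with about half the 72-hour value as a planning figure. I am moderately confident of the direction and less sure of the size. The risk is running out of sorter time, so I would book at least twice what the first count suggests and recount at the day-six split to adjust the booking.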